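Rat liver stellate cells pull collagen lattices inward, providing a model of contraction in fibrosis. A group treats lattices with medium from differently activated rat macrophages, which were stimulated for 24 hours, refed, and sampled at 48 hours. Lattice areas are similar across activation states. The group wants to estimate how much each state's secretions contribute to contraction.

Let A stand for the activating agents, E for early secretions and L for later secretions. Before refeeding, the medium holds A + E. Afterwards, it holds mainly L.

Define contraction as C = 100 × (1 − area/starting area). The group measured C(L), but inflammatory cytokines such as TNF-α tend to be concentrated in E. Equal values of C(L) therefore need not imply equal values of C(E).

The first medium gives C(A + E), which includes the agents' own effects. Subtracting C(A) would assume that the effects simply add, so E must be supplied separately.

Assay both intervals in at least three preparations, because this timing cannot be assumed for rat cells. If the distinguishing factors disappear, prepare a recombinant replica, R, at each state's mean early concentrations, without A.

If R represents E, it follows that C(R + A) ≈ C(A + E). Test this daily for three days at matched serum, using A preincubated without cells for 24 hours. Disagreement suggests absent factors or incorrect active doses. Agreement supports comparing C(R) between states, for the included factors only.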